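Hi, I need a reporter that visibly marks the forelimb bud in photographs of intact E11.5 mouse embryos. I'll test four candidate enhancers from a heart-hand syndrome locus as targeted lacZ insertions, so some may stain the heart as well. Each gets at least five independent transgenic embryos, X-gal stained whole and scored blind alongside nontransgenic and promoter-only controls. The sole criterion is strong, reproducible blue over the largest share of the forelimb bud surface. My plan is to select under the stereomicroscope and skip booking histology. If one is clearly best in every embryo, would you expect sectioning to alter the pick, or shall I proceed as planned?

The reporter has to look blue in photographs of intact embryos, and the candidates will be ranked by looking at intact embryos, so the selection measures the very property required.

Suppose one enhancer gives the broadest strong forelimb stain in every embryo. A favorable insertion site could produce that in a single animal, but targeted insertion and agreement across at least five independent embryos make it an implausible explanation here. Endogenous galactosidase activity would appear in the nontransgenic controls, and activity from the promoter or landing site would appear in the promoter-only controls. Blind scoring deals with any preference for a favorite candidate.

The heart lies near the forelimb, so cardiac blue might conceivably be credited to the limb. By E11.5, however, the bud projects clearly from the flank, and the two are readily distinguished as the embryo is turned under the stereomicroscope. Heart expression itself carries no penalty under the stated criterion. An apparent winner might also stain only the ectoderm or a shallow layer of mesenchyme. Sections would reveal that, and it would matter for a claim about how the enhancer contributes to the syndrome, but either tissue can make the bud blue in a photograph.

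Suppose instead that a candidate looks weak or blank. It might be active deep in the bud, where substrate penetration and visibility are poorer, or at another developmental stage. An E11.5 limb bud is small enough that X-gal generally reaches it well, and any expression that remained hidden would be equally hidden in the intended photographs. Activity at another stage is likewise of no use for this purpose. An occasional poorly stained embryo would show up as disagreement among replicates, which is already part of the scoring.

Sectioning could therefore refine the description of which cells express lacZ, but none of those findings would change which construct reproducibly colors the most visible forelimb surface. If one candidate is clearly best in every embryo, select it under the stereomicroscope and proceed as planned, without booking histology.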